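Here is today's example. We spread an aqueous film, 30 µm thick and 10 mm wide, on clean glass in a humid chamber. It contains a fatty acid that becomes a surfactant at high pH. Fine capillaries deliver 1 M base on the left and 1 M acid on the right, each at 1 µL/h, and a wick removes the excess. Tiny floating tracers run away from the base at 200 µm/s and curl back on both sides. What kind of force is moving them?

You may remember that molar acid and base can set a millimetre of water circulating with no surfactant present, possibly because of their densities. In such a layer we would have to omit the surfactant and judge circulation and clustering separately.

But look at our thickness. Buoyant speed is about Δρgh³/(48μL), where h is depth, μ is viscosity and L is width. Because depth is cubed, going from a millimetre to thirty micrometres costs a factor of nearly forty thousand. Even with a generous density contrast of 40 kg/m³, we get about 0.02 µm/s. Pumping, which is the feed rate divided by hL, supplies about 1 µm/s. Neither comes near what we see.

So we take the usual reading, which is that this is Marangoni flow, with the surface pulled from the soapy side toward higher tension. Rearrange u = Δγh/(4μL), put in the viscosity of water, and you find that roughly 0.3 mN/m across the film is enough. That is a very modest difference for a fatty acid switch to supply.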